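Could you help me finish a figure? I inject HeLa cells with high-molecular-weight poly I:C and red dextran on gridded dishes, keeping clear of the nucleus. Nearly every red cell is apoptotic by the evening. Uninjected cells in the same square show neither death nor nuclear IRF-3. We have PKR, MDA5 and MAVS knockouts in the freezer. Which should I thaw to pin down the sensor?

Thaw PKR and MAVS, and also make TRIF and PKR/TRIF knockouts. Your quiet neighbours argue against leakage, yet injected cells can still signal from their endosomes. In HeLa, that signal turns deadly when PKR depletes the caspase 8 inhibitor cFLIP.

Track every genotype against wild type for 3 to 24 hours. Expect TRIF loss to protect partly and double loss completely. Next, block acidification with 20 µM chloroquine for six hours before injecting. Finally, try 5 µg/ml external poly I:C and inducible PKR, singly and combined. Tested only by itself, the endosomal arm will look negligible.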